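When can I trust a zero? I have been reading about colicin N, an antibacterial protein that needs a surface sugar to make E. coli leak potassium. Deleting the enzyme that attaches the sugar stops the leak. Deleting one that supplies its precursor barely helps, possibly because enough sugar still reaches the surface.

Then there is deuterium magnetic resonance imaging, where lamps can add radio noise after being switched off, probably because their power supplies stay live. The proper reference is with the breaker off. The mechanisms are unrelated, but each time the supposed blank still contains what it was meant to exclude.

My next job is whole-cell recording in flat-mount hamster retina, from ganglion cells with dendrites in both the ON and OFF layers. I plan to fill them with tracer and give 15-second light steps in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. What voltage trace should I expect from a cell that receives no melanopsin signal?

I was going to write "flat", but that treats antagonized receptors as missing ones, and whatever still works will show up in my blank. DNQX is my precursor mutant, or my wall switch. If cone signals get past it, I could wrongly conclude that they come by some route other than glutamate.

Neither analogy gives me the waveform. That comes from mouse, where these drugs can leave a small hyperpolarization throughout the step, sometimes with a burst at offset, probably through GluK1 kainate receptors in the OFF pathway. Reports are mixed, and population spiking may not show it.

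So I will provisionally predict that shape in hamster, and check by recording before and after adding 1 μM ACET, a GluK1 antagonist, with time-matched cells that get none. I will measure the final five seconds against baseline and examine offset separately. Only with ACET present will I expect a nearly flat trace.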